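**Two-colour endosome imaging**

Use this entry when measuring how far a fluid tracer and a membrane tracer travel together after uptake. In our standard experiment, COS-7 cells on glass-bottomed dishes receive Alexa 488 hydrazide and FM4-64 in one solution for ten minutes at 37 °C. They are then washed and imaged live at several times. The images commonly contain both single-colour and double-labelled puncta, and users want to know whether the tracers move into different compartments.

Keep the standard warm pulse. In plants and walled algae, dyes applied together may cross the wall at different rates and produce single-colour endosomes without any sorting. Those specimens call for loading both dyes on ice before warming. COS-7 cells are animal cells with no wall, so both tracers have immediate access to the membrane and that precaution is not needed.

1. **Prepare unstained and single-dye dishes.** These establish background and bleed-through, either of which can cause a punctum to be misclassified.
2. **Apply the premixed, prewarmed tracers for ten minutes at 37 °C.** Mixing beforehand gives both the same uptake period, and warm medium keeps trafficking at its normal rate.
3. **Wash promptly in dye-free medium and start the clock.** Washing reduces surface fluorescence and defines the beginning of the chase.
4. **Image at fixed times, such as 5, 15 and 30 minutes.** A time course reveals whether labels that begin together later separate. Use a fresh field each time to limit bleaching.
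5. **Acquire the channels simultaneously or line by line.** An endosome that moves between frames can otherwise be counted as two single-colour objects. Avoid saturation and keep the settings constant.
6. **Identify puncta in each channel with thresholds based on the controls.** Check that modest threshold changes do not alter the conclusion, because a faint signal is easily mistaken for an absent one.
7. **Divide the double-labelled count by the total Alexa-positive count in each cell.** This measures how often fluid-labelled compartments also carry membrane dye. List Pearson's coefficient separately, since it describes how intensities vary together.
8. **Compare times across independent experiments.** Cells sharing a dish also share their handling and are not independent replicates.

When overlap falls reproducibly during the chase and both dyes remain readily detectable, interpret the change as evidence that fluid and membrane are being sorted. Use compartment markers to identify where each goes.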